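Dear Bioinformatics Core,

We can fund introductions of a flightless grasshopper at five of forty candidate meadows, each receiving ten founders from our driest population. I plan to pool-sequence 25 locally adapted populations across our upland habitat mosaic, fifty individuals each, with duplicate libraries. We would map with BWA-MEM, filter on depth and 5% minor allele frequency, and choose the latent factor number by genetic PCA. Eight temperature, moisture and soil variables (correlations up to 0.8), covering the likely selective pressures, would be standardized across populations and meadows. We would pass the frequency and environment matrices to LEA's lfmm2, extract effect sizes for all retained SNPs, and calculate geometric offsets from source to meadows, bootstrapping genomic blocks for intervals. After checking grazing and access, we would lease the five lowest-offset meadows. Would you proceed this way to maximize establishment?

The leases depend on whether the offsets rank meadows by adaptive mismatch. Pool sequencing is unlikely to undermine that, since fifty individuals and duplicate libraries should give adequate frequencies at reasonable depth. Drift will be strong in a flightless insect, but latent factors address its broad structure. Ten founders risk chance extinction and inbreeding, although that burden applies at every meadow and gives little reason to reorder them.

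The more serious concern is how the effect sizes become a distance. The regression has only 25 environmental observations, however many insects are sequenced, and must fit eight correlated predictors alongside the latent factors. With its very small default ridge penalty, lfmm2 will estimate effects poorly along combinations of variables that barely differ among populations, such as temperature departing from its usual relationship with moisture.

Geometric offset averages squared predicted frequency changes across SNPs, so these errors add a positive contribution instead of cancelling. Because most retained SNPs are probably neutral, that contribution could rival the adaptive signal. A meadow differing slightly from the source in a poorly sampled direction could then rank below one that is substantially wetter. Standardizing leaves the correlations intact, and including the true selective pressures does not separate their effects. Nor would the block bootstrap expose the problem, because every block shares the same environmental matrix. It could give narrow intervals around a distorted ranking.

There is therefore a substantial risk of leasing the wrong meadows. The mechanism is fairly certain, although its severity depends on where the candidates lie in environmental space. Proceed with the sequencing, but make two changes to the analysis. First, replace the eight variables with a few leading environmental principal components, projecting the meadows onto the same axes before calculating offsets. Second, refit with each population left out in turn, keeping the source environment fixed, and lease the five meadows that most consistently retain low offsets and pass the grazing and access checks.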